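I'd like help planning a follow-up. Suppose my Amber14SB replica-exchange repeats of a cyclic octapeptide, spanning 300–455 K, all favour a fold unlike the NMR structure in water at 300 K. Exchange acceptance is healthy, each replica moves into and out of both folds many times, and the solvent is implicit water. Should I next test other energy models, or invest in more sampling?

Mismatched experimental conditions are the first thing most people would suspect, but your solvent and temperature match. Repeats of one method can also agree merely by sharing a lingering state, as two halves of a perception test probably do when its scores retest poorly. In cyclic peptides, rare coupled ψ flips can strand every run in one basin, making the solvent look guilty.

That explanation requires absent or one-way crossings, and your replicas would be passing repeatedly in both directions. A fold that still dominates is one the model prefers, so hotter or longer runs are unnecessary. Go ahead with the energy models, changing solvent and force field separately, since either could be responsible.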